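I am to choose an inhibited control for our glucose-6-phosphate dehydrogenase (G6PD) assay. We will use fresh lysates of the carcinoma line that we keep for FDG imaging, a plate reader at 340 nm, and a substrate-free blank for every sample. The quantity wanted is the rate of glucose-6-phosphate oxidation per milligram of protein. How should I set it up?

Background NADPH production is the obvious concern, but the blanks account for that.

Will I be carrying an inhibitor's reputation over to a different substrate? That can fail with FDG: DHEA can increase its oxidised products in cells although G6PD knockdown decreases them, possibly because inhibition depends on the substrate. Reports are mixed, so a tracer project would need checking with FDG-6-phosphate and separate knockdowns of G6PD and hexose-6-phosphate dehydrogenase.

My measurement, however, is glucose-6-phosphate oxidation in lysate, exactly where DHEA is known to inhibit, and I am inferring nothing about the tracer. I'll use 30 mM glucose-6-phosphate and 0.6 mM NADP+, with 100 µM DHEA or matched vehicle, subtract the blanks, and read the lower initial slope as ordinary inhibition.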